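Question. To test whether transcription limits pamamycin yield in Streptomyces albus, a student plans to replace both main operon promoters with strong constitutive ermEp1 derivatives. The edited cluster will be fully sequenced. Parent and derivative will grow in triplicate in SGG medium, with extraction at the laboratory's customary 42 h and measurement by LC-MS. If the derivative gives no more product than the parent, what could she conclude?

Model answer. An accidental mutation in the cluster is the obvious worry, but sequencing covers that. The weaker point is that two different strains share a setting established for one of them. An inherited condition handicaps whichever candidate it suits less. When proteins are encased in silica for storage, for example, the buffer that suits basic proteins can yield almost nothing with acidic ones, although another buffer can capture them well.

Here the inherited condition is harvest time. The parent peaks at 36–48 h, so a derivative with a later peak would be underrated, and transcription wrongly dismissed as a limit.

Although called constitutive, ermEp1 derivatives can delay first product from about 12 h to about 24 h and prolong accumulation by days, probably through later transcription. She could therefore conclude only that there is no gain at 42 h. She should sample both strains every 12 h for at least 96 h, continuing to a plateau, and compare their maxima. She should also measure promoter timing and strength separately with reporters, and test balance between operons by replacing each promoter alone.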